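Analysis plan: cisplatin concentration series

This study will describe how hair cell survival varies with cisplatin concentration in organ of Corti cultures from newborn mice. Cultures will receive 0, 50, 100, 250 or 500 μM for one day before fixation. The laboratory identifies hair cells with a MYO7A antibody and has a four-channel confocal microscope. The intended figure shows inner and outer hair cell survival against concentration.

MYO7A positivity will not be required for a cell to count as surviving. At 500 μM, the label can all but disappear while almost every hair cell stays in place, most likely because cisplatin blocks the production of new protein. Counting labeled cells would make near-complete preservation look like near-complete destruction.

1. Prepare two sets of cultures at each concentration. Fix one when exposure ends and the other after 24 hours in fresh medium without cisplatin.
2. Stain both with phalloidin, a nuclear dye, anti-MYO7A and anti-cleaved caspase-3.
3. Image equivalent basal segments from the stereocilia through the supporting cell nuclei. Hold acquisition settings constant, then take an extra high-gain MYO7A scan to locate faint cell bodies.
4. Mark each position as present if an actin-labeled bundle or cuticular plate tops an intact nucleus, missing if it is empty, or dying if the cell has a fragmented nucleus or cleaved caspase-3. Dimness decides nothing, since it also precedes real death at moderate doses.
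5. Assign nuclei and caspase signal to their layers in orthogonal views. High doses kill supporting cells directly beneath the hair cells.
6. Express inner and outer hair cell counts per 100 μm. Calculate percent survival as 100 × treated density of present cells ÷ time-matched control density. Plot MYO7A intensity separately.
7. Compare structural and MYO7A counts in every group. They should match in controls, and a MYO7A deficit after treatment indicates marker loss. The 100 μM group is the positive control for death.
8. Inspect the 500 μM recovery set for restored staining, normal nuclei and unchanged structural counts.

We will not force a steadily falling survival curve, because loss should grow up to roughly 250 μM and become slight at 500 μM. That expectation rests on limited evidence from neonatal basal turns, so the recovery set provides our own check. Preservation will not be presented as proof of function, long-term survival or clinical benefit.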